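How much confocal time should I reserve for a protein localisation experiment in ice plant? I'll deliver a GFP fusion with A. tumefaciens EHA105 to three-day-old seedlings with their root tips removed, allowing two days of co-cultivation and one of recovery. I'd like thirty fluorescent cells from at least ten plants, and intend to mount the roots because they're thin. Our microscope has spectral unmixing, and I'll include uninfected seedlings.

Best answer: Autofluorescence is what people usually raise, but unmixing and uninfected controls equip you for it. Your booking depends more on whether the treated organ will contain anything to find. Where a procedure is applied in one place and takes effect in another, longer searching at the first place buys very little.

Here you would be scanning roots, which show no detectable GUS reporter expression with EHA105, although cutting them does increase the number of transformed seedlings. The expression is mainly in cotyledons, possibly because they are more susceptible. You could spend the whole session on dark roots and decide that the fusion doesn't fold.

Schedule around cotyledons. Roughly three quarters of seedlings should express there by GUS staining, so twenty is a reasonable starting batch for ten positive plants. GFP may be harder to detect, and that fraction says nothing about cells per plant. Run a small trial first, staining whole intron-GUS seedlings to confirm the organ and mounting cotyledons from the GFP batch after the recovery day. Time how long it takes to find three usable cells in one plant, counting time spent on blanks, and book at least ten times that.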